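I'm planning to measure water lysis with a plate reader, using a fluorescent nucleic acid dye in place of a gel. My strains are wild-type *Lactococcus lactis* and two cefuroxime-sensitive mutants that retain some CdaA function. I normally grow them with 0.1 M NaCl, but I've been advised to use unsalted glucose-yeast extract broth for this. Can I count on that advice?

Yes. After growth in that broth, mutants like yours lyse more in water than the wild type does. Growth with 0.1 M NaCl reduces their lysis even once they are washed. Less nucleic acid actually leaves the cells, so a plate reader will understate the defect just as a gel would.

Make each liter with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4, and grow all three strains to an OD600 around 0.5. Spin down 1.5 mL of each. Wash first in 0.1 M K2HPO4 at pH 6.5 with 10 mM MgSO4, and next in that buffer diluted tenfold. Take the cells up in 100 µL of pure water and centrifuge within 1 minute.

Transfer equal volumes of supernatant to the plate and add your dye. Include a water blank and deliberately lysed cells, and dilute as needed to stay in the dye's linear range. Keep salted cultures solely as rescue controls, and report each mutant against the wild type using the unsalted cultures.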